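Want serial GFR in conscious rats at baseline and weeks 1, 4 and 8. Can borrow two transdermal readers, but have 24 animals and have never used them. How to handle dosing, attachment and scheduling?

Two readers are enough if you stagger the study. Run four rats a day in two sessions, making six cohorts balanced across treatments, and offset their start dates to match. Keep each rat's reader and time of day constant, and practise on two spare animals first.

Use FITC-sinistrin at 5 mg/100 g from a 40 mg/mL stock in saline, protected from light. The day before each measurement, clip an unpigmented patch on the flank, apply depilatory cream for about two minutes and rinse well.

Under brief isoflurane, attach the reader with its double-sided patch and secure it with tape around the body, leaving room to breathe. Too much pressure reduces skin perfusion, while a loose reader gives movement spikes. Record three to five minutes of background, then inject through a warmed tail vein. A 24G catheter with a saline flush helps avoid extravasation, which shows as a slow, rounded peak and means repeating another day.

Let the rat wake alone in a cage without a shelter and record for two hours, or three to four if function is badly impaired. Charge the batteries beforehand and check each trace before reusing the reader.

Fit every curve with the same model, and report half-life and body weight alongside GFR, since the conversion depends on size and your rats will grow.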